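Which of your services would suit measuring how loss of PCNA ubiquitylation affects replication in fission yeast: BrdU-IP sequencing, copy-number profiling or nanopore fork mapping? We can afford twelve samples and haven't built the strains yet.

I don't provide sequencing services, but I'd choose nanopore fork mapping, because it measures individual fork speeds and can reveal changes that population averages hide. Run wild type, rhp18Δ, pcn1-K164R and the double with three biological replicates each.

Make rhp18Δ, which lacks the ubiquitin ligase, your main comparison, because K164R can slow replication by impairing PCNA itself. That may vary between backgrounds, so check yours: credit ubiquitylation only when both singles share a defect and the double is no worse.

Build all four in a background expressing hsv-tk and hENT1 so they incorporate BrdU. Pilot a pulse of a few minutes followed by a thymidine chase, and confirm that your provider can call BrdU and will keep the raw signal files.

The alternatives suit different questions:

- Copy-number profiling is better for replication timing on a tight budget.
- BrdU-IP sequencing is better for early origin usage, but measures fork speed poorly. Synchronous time courses, compared at equal overall replication, can reveal subtle delays in late regions in rhp18Δ.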